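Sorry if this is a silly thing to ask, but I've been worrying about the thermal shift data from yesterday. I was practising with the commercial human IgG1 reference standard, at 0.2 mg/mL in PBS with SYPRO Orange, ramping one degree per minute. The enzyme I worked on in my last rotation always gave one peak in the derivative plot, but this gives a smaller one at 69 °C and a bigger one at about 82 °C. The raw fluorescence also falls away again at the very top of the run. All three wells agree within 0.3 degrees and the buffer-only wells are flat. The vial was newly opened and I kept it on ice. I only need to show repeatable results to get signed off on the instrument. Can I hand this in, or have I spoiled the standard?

Yes, you can hand it in, and nothing here suggests you've spoiled the standard. This is what a healthy IgG1 normally looks like.

An antibody has several domains that unfold at different temperatures. Your smaller peak at 69 °C is typical of the CH2 domain in the Fc, and the larger one at about 82 °C is typical of the Fab arms, usually overlapping with CH3. Your previous enzyme probably unfolded as a single unit, which is why it gave just one peak.

The fall in fluorescence at the top of the run is also normal. SYPRO Orange lights up when it binds the hydrophobic surfaces exposed by unfolding. As heating continues, the protein aggregates and buries those surfaces, and the dye itself becomes dimmer. You don't need to include that region in the analysis.

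Three wells agreeing within 0.3 °C is good repeatability, and the flat buffer wells show that the transitions come from the protein. Keeping a newly opened vial on ice was sensible, too.

For the sign-off, overlay the three raw curves and their derivatives with the blanks, and report the transitions separately as Tm1 and Tm2, each with its mean and standard deviation. Note the lot number, protein and dye concentrations, buffer and ramp rate. Check the exported results, because some software reports only the tallest peak unless you ask it to find more than one. If the supplier quotes melting temperatures, a difference of a few degrees is unsurprising with a different buffer or method.

You could caption it: "Two transitions were observed at approximately 69 and 82 °C, consistent with CH2 and Fab/CH3 unfolding, with triplicates agreeing within 0.3 °C."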